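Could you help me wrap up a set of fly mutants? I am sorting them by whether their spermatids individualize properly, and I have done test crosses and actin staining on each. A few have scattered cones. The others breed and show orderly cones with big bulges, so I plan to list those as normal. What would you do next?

A fertile male with orderly cones and big bulges can still have about half his cysts fail completely, because cones can move without enclosing anything and the remaining cysts provide sperm. How common this is remains unknown, so mark your passing lines unresolved.

Examine each by transmission electron microscopy beside matched controls, using several males. Select mature cysts, recognizable by their central position and dark major mitochondrial derivatives. Score whether each spermatid has its own membrane, then separately whether its cytoplasm was removed. List a line as normal only when both defect rates match controls within a preset margin.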